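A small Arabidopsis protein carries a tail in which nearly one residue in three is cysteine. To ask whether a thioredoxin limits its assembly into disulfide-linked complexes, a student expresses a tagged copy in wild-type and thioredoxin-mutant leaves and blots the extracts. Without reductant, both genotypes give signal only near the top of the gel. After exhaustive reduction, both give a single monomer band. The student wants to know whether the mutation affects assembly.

The customary comparison of non-reduced and fully reduced lanes cannot answer this, because a subunit runs as oligomer whether one disulfide holds it or several. Partial reduction should release lightly linked subunits first. Divide each thiol-blocked lysate among 0, 1, 4, 10 and 30% β-mercaptoethanol, an untested starting range, and heat all tubes identically. Even 4%, normally considered fully reducing, may be only partial for such a protein. Run the genotypes side by side, and compare oligomer/(monomer + dimer + oligomer) where wild type shows both monomer and oligomer. A higher fraction indicates greater resistance to reductant, which suggests heavier crosslinking.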